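Dear student,

Hydrogel microneedles are supposed to carry a drug into skin. Under a liquid reservoir, though, an array held only by a loose weight can rise out, and the drug wrongly appears unable to cross. Knowing that a needle went in doesn't tell you that it stayed there.

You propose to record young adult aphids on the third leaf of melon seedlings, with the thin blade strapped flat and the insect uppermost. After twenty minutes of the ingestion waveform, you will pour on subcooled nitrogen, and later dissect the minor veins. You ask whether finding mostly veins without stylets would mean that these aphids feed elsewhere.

You too are trusting a precarious insertion to outlast the arrival of liquid. Your needles are the stylets, your skin is the leaf, and little but the aphid's grip keeps them together. The stream tends to tear the insect away with its mouthparts, so an empty vein could well have been its feeding site.

We can clamp microneedles, but your aphid needs the leaf as a roof. Fasten leaf and tether to a holder that rotates, and ease it over until the insect hangs below. Make sure that ingestion continues, pour on the opposite face, and add powdered dry ice straight away. Draw conclusions only from tips you can see. Half to two thirds of attempts will still lose their stylets, so allow at least two or three freezes for every specimen you need.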